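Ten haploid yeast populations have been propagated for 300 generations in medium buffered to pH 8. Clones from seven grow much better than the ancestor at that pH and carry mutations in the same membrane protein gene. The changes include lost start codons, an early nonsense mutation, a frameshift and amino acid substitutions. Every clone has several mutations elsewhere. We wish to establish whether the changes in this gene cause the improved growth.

Begin with how a mutation enters this data set. It arises by chance and spreads because it helps, or because it shares a genome with something that helps. Independent hits therefore point to a gene. They reveal little about alleles that did harm, since those were lost before sequencing.

Now imagine two genes. Eliminating the first improves growth. Reducing or altering the second improves growth, but eliminating it is harmful. Both could yield our list, because a lost start or an interrupted reading frame need not abolish every product. Translation might begin farther downstream, for example. That explanation would need its own proof, and how often deletions reverse a phenotype is unknown. Still, the annotations cannot separate these cases, and in the second a knockout would discredit the correct gene. The procedure follows.

1. **Test what was selected.** Choose several observed alleles, including a missense change and an apparent null. Introduce each exact change at the ancestor's native locus, preserving all other coding and regulatory sequence. Give the control any marker used. Build these strains before any others.
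2. **Use the condition that selected it.** Spot tenfold dilutions of ancestor, reconstructions, evolved clones and, if available, a deletion on the same pH 8 medium and on unstressed medium. Related stresses and reporters capture only some of a gene's effects, so they can agree between strains that diverge at pH 8.
3. **Draw separate conclusions.** A reconstruction matching its evolved clone shows sufficiency. Equivalence to deletion requires that the deletion match as well. A sensitive deletion does not exclude the gene.
4. **Let meiosis check the answer.** Backcross the evolved clone. Two tolerant spores per tetrad indicate one locus. Sequence tolerant and sensitive pools of about twenty spore clones each. Causal or tightly linked variants should approach 100% and 0% of reads, respectively, while unlinked passengers remain near 50%. Score the heterozygous diploid too, although partial loss can be just as recessive as complete loss.

If a reconstruction recovers only part of the improvement, use this cross to seek the remaining contributors.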